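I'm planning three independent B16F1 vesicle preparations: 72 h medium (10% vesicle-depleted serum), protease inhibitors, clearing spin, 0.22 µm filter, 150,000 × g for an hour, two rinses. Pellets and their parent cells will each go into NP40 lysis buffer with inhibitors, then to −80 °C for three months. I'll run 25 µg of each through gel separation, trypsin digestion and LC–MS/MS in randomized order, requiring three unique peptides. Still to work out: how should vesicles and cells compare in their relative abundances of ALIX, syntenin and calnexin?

I start from where these proteins live. Syntenin and ALIX help form the vesicles that bud into endosomes and are packaged inside them, whereas calnexin is an endoplasmic reticulum membrane protein that small vesicles largely exclude.

If the comparison came out wrong despite clean, randomized runs, I would look upstream, first at storage. Could three months frozen selectively remove vesicle proteins? It would take a severalfold loss, confined to the vesicle samples, to erase the expected enrichment. Both sample types are stored as lysates with inhibitors at −80 °C, and peptide measurement needs neither intact vesicles nor folded proteins, so I can dismiss that.

I also wonder what makes up the 25 µg. Residual serum protein could dilute the vesicle signal, and fragments from cells dying over 72 hours could contribute calnexin. But cancelling, say, a tenfold enrichment would require about 90% of the sample to be contaminant. With depleted serum, clearing, filtration and two rinses, I expect contamination from reasonably healthy cultures to soften the contrast without reversing it.

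I therefore expect ALIX and syntenin to be clearly enriched in vesicles relative to parent cells, roughly severalfold or more, with syntenin possibly showing the larger ratio. Calnexin should be readily detected in cells and strongly depleted or undetected in vesicles. These are abundances per equal protein mass. If calnexin in vesicles, or syntenin in cells, misses the three-peptide cutoff, I would report it as below the identification threshold rather than calculate a ratio from zero.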